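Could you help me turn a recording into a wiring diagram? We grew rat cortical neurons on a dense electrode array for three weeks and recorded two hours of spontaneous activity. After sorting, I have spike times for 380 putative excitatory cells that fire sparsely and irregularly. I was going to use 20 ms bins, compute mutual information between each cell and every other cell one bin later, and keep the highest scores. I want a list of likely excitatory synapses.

Split those high scores by correlation sign first. Mutual information (MI) also rewards a spike that predicts silence, as does transfer entropy. Even among excitatory cells, many leading pairs can be anticorrelated and mostly unconnected. Removing them can multiply your yield severalfold, usually outweighing the later corrections.

1. Choose the timing using simulations resembling your culture, comparing widths, lags and thresholds. Include 5–10 ms bins. At 40–80 ms, score target firing in the same or next bin.
2. If timing is precise and delays vary, scan lags with roughly 1 ms bins and take each pair's sign at its cross-correlation peak, since real synapses can look negative at the wrong lag. Combining this with the steps below is untested, so simulate it too.
3. Binarize the trains. Count the four combinations of source i's state and target j's state one bin later, or at the chosen lag. Multiply MI by the sign of n11·n00 − n10·n01, where 1 means firing.
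4. Plot unsigned MI against lagged correlation, report the tail's negative fraction, and keep only positive pairs. If that fraction is small, expect little gain.
5. Raise retained scores to the power that minimizes their skewness.
6. Calculate background as i's mean outgoing score times j's mean incoming score, excluding the pair itself. Regress scores on background and keep the residuals.
7. Divide each residual by sqrt(max(v, median v)), where v is the product of the standard deviations of i's outgoing and j's incoming residuals.
8. In simulation, count connections inferred at fixed precision, say 80%, after each step. Judge recovery against synapses whose target ever fired in the source's bin or the next.

Support for this procedure comes from one design of simulated network, so your gains may differ. Survivors remain candidates, unused synapses stay invisible, and negative pairs do not establish inhibition.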